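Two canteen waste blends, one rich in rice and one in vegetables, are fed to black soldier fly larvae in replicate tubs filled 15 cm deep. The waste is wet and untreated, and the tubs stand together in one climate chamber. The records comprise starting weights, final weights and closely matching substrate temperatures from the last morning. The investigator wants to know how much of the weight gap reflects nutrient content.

Start with a tub's heat balance:

Rate of temperature change = (microbial heat output + larval heat output − rate of heat loss) / heat capacity.

The chamber fixes only the surrounding air. Deep waste loses heat slowly, and each blend has its own schedule of heat production. One may peak early and cool while another warms as its larvae grow. Curves over 20 °C apart can therefore meet at harvest.

Final weight, however, accumulates growth from every day, including any spent overheated. The last reading cannot recover that history, so heat and nutrition both remain possible explanations.

It follows that you must measure throughout. From setup, record each tub's core and edge temperatures, pH and sample larval weight daily. Calculate percent growth per day as 100 × ln(later weight / earlier weight) / days elapsed, and plot it alongside temperature.

If the temperature curves differ, report the feed and its conditions as one combined effect. To test heat, repeat both blends with and without cooling, keeping ration, moisture and density constant. A smaller weight gap under matching cooled curves implicates heat.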